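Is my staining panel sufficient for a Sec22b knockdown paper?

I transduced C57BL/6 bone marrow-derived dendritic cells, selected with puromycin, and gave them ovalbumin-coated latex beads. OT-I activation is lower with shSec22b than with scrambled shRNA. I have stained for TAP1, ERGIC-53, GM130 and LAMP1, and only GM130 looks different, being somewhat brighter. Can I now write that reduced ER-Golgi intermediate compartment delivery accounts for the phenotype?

Add IRAP and syntaxin 6 first. They mark storage endosomes, which your panel cannot see and which shSec22b can nearly wipe out. Cells lacking IRAP mature their phagosomes too quickly and cross-present poorly despite continued ER delivery, so your OT-I result fits either account.

Include Sec22b in each stain and take at least ten confocal planes, avoiding saturation and leaving settings untouched between samples. Make per-cell scatterplots of mean marker intensity versus Sec22b. With endosome loss, expect IRAP and syntaxin 6 to correlate positively, LAMP1 to stay flat and GM130 to correlate negatively. Syntaxin 6 also sits in the trans-Golgi network, so check redistribution on sum projections: calculate integrated density divided by area outside and inside the Golgi, and compare that ratio between groups.

If the endosomes are depleted, pulse with beads for 20 minutes, chase for zero or 40, and analyse isolated phagosomes by flow cytometry. Earlier LAMP1 and Rab7 with faster ovalbumin loss would resemble IRAP deficiency, without proving causation. Include a rescue or knockout, as the endosome finding depends on one possibly off-target hairpin.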